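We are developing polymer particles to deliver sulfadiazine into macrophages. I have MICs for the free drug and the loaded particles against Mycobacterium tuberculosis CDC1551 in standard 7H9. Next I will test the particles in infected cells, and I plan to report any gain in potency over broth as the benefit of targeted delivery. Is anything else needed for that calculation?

Your strain could produce that gain by itself. CDC1551 has defective MetH, and B12 represses its backup methionine synthase, MetE, apparently trapping folate and heightening sulfonamide susceptibility. Macrophages seem to provide B12, whereas 7H9 provides none.

Retest both formulations in unsupplemented broth, with cyanocobalamin (initially 1 µM), and with cyanocobalamin plus 1 mM methionine to check for simple starvation. Include MetH-intact H37Rv, and require growth in all drug-free controls. A drop confined to CDC1551 points to its genotype. Credit delivery only if particles outperform free drug inside cells, checking both strains.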